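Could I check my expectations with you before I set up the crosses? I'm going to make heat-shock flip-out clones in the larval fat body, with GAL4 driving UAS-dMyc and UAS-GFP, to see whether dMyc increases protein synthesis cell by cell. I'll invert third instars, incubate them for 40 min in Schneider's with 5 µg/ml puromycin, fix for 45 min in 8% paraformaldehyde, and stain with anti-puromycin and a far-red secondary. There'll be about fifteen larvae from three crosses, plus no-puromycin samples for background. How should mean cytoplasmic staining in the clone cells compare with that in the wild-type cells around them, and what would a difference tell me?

Let's see, puromycin tags nascent chains, so staining reflects how much translation happened during the pulse. dMyc drives production of rRNA, ribosomal proteins and translation factors, which should raise it. Clones and neighbours share the same larva, heat shock, puromycin bath and antibodies, so most technical variation cancels, and far-red detection separates well from GFP.

Could the larger size of dMyc cells mislead you? It would raise total signal per cell on its own, but you're measuring mean cytoplasmic intensity, which is closer to synthesis per unit volume. Extra size alone won't raise that in matched confocal sections. I'd outline cytoplasm without nuclei or lipid droplets, subtract the no-puromycin background, and calculate a clone-to-neighbour ratio for each larva, treating larvae as the replicates.

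I'd expect that ratio to be above one, with the GFP-positive cells visibly brighter and the change following the clone boundaries. That would tell you dMyc increases protein synthesis cell-autonomously, beyond simply giving the cell more cytoplasm.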